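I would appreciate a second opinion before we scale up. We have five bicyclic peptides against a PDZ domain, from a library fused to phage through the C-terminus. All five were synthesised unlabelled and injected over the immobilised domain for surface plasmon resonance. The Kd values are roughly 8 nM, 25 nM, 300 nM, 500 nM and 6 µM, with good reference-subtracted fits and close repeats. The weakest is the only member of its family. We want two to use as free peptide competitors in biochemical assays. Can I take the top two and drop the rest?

A binding constant belongs to the exact molecule measured, and you measured the same free peptides that you intend to use. Yes, take the top two.

A weak result needs further work when it comes solely from a dye conjugate. A fluorophore can spoil binding even at the terminus that was fused to phage, making a strong hit look poor. Your peptides carried no label, so that explanation cannot apply to the 6 µM value. Making N- and C-labelled versions would add nothing to this ranking.

Go ahead and scale up the 8 nM and 25 nM peptides, keeping the same termini and cyclisation chemistry, and confirm identity and purity as you normally would. The third candidate is more than tenfold behind the second, which is a comfortable margin given your close repeats.

Set the other three aside, including the singleton. Its survival through panning is unsurprising, because several copies on one phage can hold on through avidity even when each binds weakly. Being alone in its family does not override a sound measurement.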